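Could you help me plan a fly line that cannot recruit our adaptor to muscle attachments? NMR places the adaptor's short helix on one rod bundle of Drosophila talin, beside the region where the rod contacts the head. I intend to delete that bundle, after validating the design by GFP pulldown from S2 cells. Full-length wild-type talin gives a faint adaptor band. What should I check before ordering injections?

Hold the injections, because this deletion may recover more adaptor than wild-type. Your faint band could reflect closed talin. Cutting beside the head contact may uncover similar bundles whose combined binding exceeds what you removed. A destabilising substitution carries the same risk.

1. Change the adaptor helix's most buried hydrophobic residues to alanine. This should disable binding at every bundle, making it the better candidate for your fly line.

2. Model the helix against each bundle with AlphaFold Multimer. Favour low interchain predicted aligned error and agreement among the five top models, provided a known binder and non-binder separate.

3. Test short fragments in S2 pulldowns, covering the NMR site, the candidates and a predicted non-binder.

4. Compare full-length wild-type and deletion at least three times, normalised to captured talin. Include GFP alone and the mutant adaptor.

Retained or increased motif-dependent binding, together with other positive fragments, indicates extra sites and leaves your NMR assignment standing. Evidence for opening as the cause is thin, so test an independent activating mutation with and without the deletion.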